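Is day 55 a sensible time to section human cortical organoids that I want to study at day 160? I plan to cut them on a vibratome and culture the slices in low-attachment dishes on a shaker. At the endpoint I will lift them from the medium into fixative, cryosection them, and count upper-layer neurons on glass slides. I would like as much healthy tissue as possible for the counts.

Yes, section them at day 55. Organoids left whole beyond about 100 days often develop a necrotic core, and thin tissue gets better access to oxygen and nutrients. That serves your neuron counts well.

Cutting ahead causes trouble when living slices must later attach to coated glass. Mature slices that have spent days or weeks floating fail to stick in glass-bottomed chips, so people who need outgrowth there keep their organoids intact and cut on the day of plating, putting up with some dead tissue in the middle.

Your slices go directly from suspension into fixative. They never have to attach to anything while alive. The glass slides only receive fixed cryosections, and mounting those does not depend on living cells gripping a coating. Postponing the cut would therefore expose you to more necrosis and gain you nothing.

Go ahead with early sectioning, keep the slices on the shaker with your normal feeding routine, and fix them at day 160 as you proposed.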